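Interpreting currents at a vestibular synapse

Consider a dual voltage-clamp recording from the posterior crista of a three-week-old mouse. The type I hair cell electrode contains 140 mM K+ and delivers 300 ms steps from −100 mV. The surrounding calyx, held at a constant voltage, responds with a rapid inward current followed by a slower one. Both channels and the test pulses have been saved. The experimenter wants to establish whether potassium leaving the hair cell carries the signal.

Timing and gradation cannot settle this question. After seal loss, an electrode can pass tens of nanoamperes and deliver K+ directly to the calyx, generating both components without an intact hair cell. Glutamate antagonists cannot expose this. Validate each block, giving the first three steps the greatest weight.

1. Inspect the presynaptic current before leak subtraction, which conceals failure. Holding voltage divided by holding current should exceed roughly 100 MΩ. Around 10 MΩ suggests an open pipette.

2. Apply ±10 mV steps around −100 mV. An intact membrane produces capacity transients. An unsealed electrode's current rises as fast as the filter permits, although large steps may add a deceptive slow increase.

3. Plot presynaptic current against voltage, corrected for pipette offset. Require nonlinear activation and tail currents. Failure yields a line through the origin. Judge shape, because a healthy cell can reach 80 nS and a failed electrode about 100 nS.

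4. Compare the calyx's onset and offset jumps. Symmetry suggests artifact. Real responses from hyperpolarized potentials build gradually, fall abruptly on repolarization, and then decay in several phases.

5. Step the calyx by +10 mV and fit its slow relaxation. A time constant within about 10% of the evoked one also suggests artifact.

Exclude failed sweeps, which show at most that one face of the calyx responds to applied K+. If the presynaptic record is missing, make no transmission claim.

For intact pairs, take end-of-step (ss) and immediate tail values, correcting voltages for series resistance. Calculate G = (Iss − Itail)/(Vss − Vtail) and Erev = Vss − Iss/G. Accumulation should depolarize Erev as outward current grows. In separate pairs, 15 mM 4-aminopyridine plus 30 mM TEA in the hair cell pipette should nearly abolish both cells' evoked currents. Calyx action currents mirrored without delay in the hair cell support fast coupling.

These criteria rest on limited recordings in young mice, with K+ ejection inferred rather than measured. Partial failures may be less obvious, so track your own test pulses throughout each recording.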